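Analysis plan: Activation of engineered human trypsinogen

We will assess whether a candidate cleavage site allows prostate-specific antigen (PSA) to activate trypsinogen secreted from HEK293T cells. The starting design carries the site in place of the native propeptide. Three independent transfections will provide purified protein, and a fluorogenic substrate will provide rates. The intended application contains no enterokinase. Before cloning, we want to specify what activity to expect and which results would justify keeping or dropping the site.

The starting design cannot support rejection on its own, because replacing the acidic propeptide can sharply reduce activity even when the site is good. We will therefore evaluate the site in two scaffolds.

1. The primary construct will contain the signal peptide, whole native propeptide, PSA site and mature trypsin, in that order. The starting design will be the comparator. In each, cleavage must expose the mature N-terminal isoleucine.

2. Both will carry identical C-terminal His tags and be expressed side by side. We will blot equal volumes of medium. Replacement may reduce yield, but the evidence is thin, so secretion will be reported separately from activity.

3. We will purify both identically, check purity on a gel and measure protein concentration.

4. Equal amounts will be incubated at 37°C with 10 μg/mL PSA or buffer. Samples at 0, 1, 4, 8 and 24 hours will be assayed for cleavage and Vmax. Four hours is the primary time point.

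5. Because untreated zymogen has some activity, we will report both rates and calculate net specific activity as (activated Vmax − untreated Vmax) / milligrams of zymogen. The ratio between constructs will be calculated within each transfection.

6. Our working expectation is about four times the activity per milligram with the propeptide retained. This is known for one PSA site in these cells, and another site may differ. A gain will not tell us whether the segment helps folding and presentation or merely acts as a spacer.

7. A separate aliquot will receive enterokinase. It still activates the propeptide-bearing protein and can give higher specific activity than PSA, a cost this application tolerates.

If neither construct responds to PSA, we will test the site and activator with a free peptide before dropping the site. If both work equally well, either is acceptable. If the primary construct performs better, we will keep the site and advance it with the propeptide.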